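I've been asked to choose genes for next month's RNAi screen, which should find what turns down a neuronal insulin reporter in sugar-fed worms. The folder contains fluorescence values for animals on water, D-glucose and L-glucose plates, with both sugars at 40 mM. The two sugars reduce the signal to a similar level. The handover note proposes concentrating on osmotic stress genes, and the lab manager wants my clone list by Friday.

My list depends on whether this response is osmotic, and the folder can't tell me. The L-glucose values suggest that metabolism is unnecessary. But both forms have the same reactivity, so a shared sugar effect would give this pattern too. I could spend a month screening the wrong pathway.

Before choosing clones, I'll repeat the experiment with 40 mM sorbitol beside the original three treatments, exposing L4s for 24 hours. Sorbitol minus water will estimate the osmotic part, L-glucose minus sorbitol the shared nonosmotic part, and D-glucose minus L-glucose the remainder, provided effects add. I want confidence intervals, including one for D-glucose against sorbitol. I'll also repeat on killed bacteria, since live ones can use both of those solutes.

If sorbitol reproduces the drop, the osmotic genes stay on top. If it sits near water and clearly apart from both glucoses, I'll broaden the list and use sorbitol as a counterscreen. Glycation would be one candidate, though only an untested one. On Friday I'll send this schedule and explain why the order must wait.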